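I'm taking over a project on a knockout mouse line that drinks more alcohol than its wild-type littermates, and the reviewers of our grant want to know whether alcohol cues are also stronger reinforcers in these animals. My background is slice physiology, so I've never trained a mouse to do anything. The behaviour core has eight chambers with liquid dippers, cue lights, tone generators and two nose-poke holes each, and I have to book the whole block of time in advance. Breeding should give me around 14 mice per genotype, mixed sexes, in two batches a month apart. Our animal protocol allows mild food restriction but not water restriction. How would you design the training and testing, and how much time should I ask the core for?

I'd use Pavlovian conditioning followed by a conditioned reinforcement test, in which mice learn a new response to earn the cue alone. Ask for ten consecutive weeks at about four hours a day. Each batch needs five weeks, so this covers the month's stagger and a spare week. Book longer days for the overlap.

1. Give two weeks of intermittent home-cage access to 10 to 15% ethanol beforehand, recording intake and handling the mice daily.
2. Run two days of dipper training with the poke holes covered, using about 10 to 20 microlitres of 10% ethanol.
3. Condition for 15 to 20 weekday sessions of about 45 minutes. Present a 10-second cue followed by ethanol 15 times, at variable intervals averaging two minutes. Intermix an unrewarded cue, counterbalancing light and tone.
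4. Confirm that magazine entries rise selectively during the ethanol cue and that the mice actually drink.
5. Uncover the holes and test for four daily 30-minute sessions without ethanol. One hole gives three seconds of the ethanol cue and the other gives the control cue, with sides counterbalanced. Run all four, since in rats a preference for an ethanol cue may appear only after the first session. This may not hold across labs or in mice, so check the preference day by day.

Your key result is the genotype by hole interaction, since hyperactivity or a liking for sensory stimulation should raise poking in both holes. Balance genotype and sex across batches and boxes, and run blind. Fourteen per genotype will detect only large effects, so treat sex differences as exploratory.

Start without food restriction, which makes ethanol's calories more valuable. If mice leave the ethanol, restrict everyone to about 90% of free-feeding weight, or add saccharin and fade it out. Compare consumption between genotypes, because knockouts that drink more deliveries effectively get more pairings. If you find a difference, a later sucrose cohort would show whether it is specific to alcohol.

Before your block starts, ask the core to help you run a few spare mice through the programs, and check that mice can reach the dipper cups.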